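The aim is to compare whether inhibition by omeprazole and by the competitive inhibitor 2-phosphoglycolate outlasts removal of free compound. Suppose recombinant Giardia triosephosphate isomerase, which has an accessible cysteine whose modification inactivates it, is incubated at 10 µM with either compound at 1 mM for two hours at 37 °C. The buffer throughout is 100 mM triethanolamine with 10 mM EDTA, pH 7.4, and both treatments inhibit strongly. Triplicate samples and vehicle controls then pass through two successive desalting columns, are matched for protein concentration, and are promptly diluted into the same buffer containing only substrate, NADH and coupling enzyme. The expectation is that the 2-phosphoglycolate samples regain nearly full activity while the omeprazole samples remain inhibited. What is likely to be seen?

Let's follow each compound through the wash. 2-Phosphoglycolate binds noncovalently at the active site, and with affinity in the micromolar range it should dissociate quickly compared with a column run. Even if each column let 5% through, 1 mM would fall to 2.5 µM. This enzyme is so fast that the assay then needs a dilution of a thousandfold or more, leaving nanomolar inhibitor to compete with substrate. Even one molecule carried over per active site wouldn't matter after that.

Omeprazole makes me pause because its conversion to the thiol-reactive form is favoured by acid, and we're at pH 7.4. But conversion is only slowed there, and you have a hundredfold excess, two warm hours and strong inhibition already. Since modifying the exposed cysteine is known to inactivate this enzyme, the natural reading is that some part of the drug ends up covalently attached there. That doesn't tell me how it is attached. The stomach's chemistry would suggest a disulfide, yet without acid activation the inhibition tends not to reverse with DTT, possibly because a thioether forms. You would only learn that by trying a reductant on the treated enzyme, as nothing in the setup predicts it.

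Would your result differ between those two bonds? A desalting column separates by size and breaks neither. You have no thiol in the buffer or the assay mix, and NADH with the usual coupling dehydrogenase won't substitute for one. So the cysteine should stay blocked either way, and you have no need to identify the linkage.

Any free drug that might trouble the coupled assay is reduced to traces by the same columns and dilution that clear the competitive inhibitor. Matching protein takes care of uneven recovery, while the vehicle samples show what warmth and handling cost.

So go ahead with your design. The 2-phosphoglycolate samples should recover almost fully, and the omeprazole samples should stay inhibited, showing that its effect outlasts the free compound.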